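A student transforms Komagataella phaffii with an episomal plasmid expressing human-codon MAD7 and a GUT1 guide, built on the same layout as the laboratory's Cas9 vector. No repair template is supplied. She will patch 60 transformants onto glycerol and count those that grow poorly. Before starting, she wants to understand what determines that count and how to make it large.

Each mutant requires nuclease to be made, enter the nucleus and cut, followed by faulty repair. Codons influence production, and the localization signal governs entry. The expected count, 60p, therefore depends on both through the edited fraction p. Cas9's SV40 signal usually leaves MAD7's p near zero. Replacing it with the host's C-terminal Set7 signal raises p to anywhere from roughly 0.2 to 0.9, depending on the human optimization. So copy an exact coding sequence validated with Set7, or compare several. Evidence is narrow, so confirm the pairing on glycerol.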